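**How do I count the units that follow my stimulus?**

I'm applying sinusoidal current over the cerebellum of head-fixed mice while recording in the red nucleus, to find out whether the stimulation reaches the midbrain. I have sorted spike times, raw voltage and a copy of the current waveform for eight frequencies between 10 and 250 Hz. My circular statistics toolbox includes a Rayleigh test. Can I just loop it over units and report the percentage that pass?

**Accepted answer**

That loop could throw away your best units. The cerebellar cortex is folded, so each half-cycle probably excites a different set of Purkinje cells. A neuron farther along the pathway can then fire at two phases about 180° apart. The Rayleigh test adds phase vectors, and two equal, opposite clusters add to nearly zero however tight they are.

The main fix is to score everything twice. Convert a unit's N spikes to phases θ and draw the histogram. Do this at all eight frequencies, since a unit can change shape. Then calculate:

PLV1 = |mean(exp(iθ))|

PLV2 = |mean(exp(2iθ))|

Doubling puts opposite clusters on top of each other. **Count responders using whichever value is larger.**

With independent spikes, that maximum exceeds about 2.3/√N by chance 1% of the time, so 4.2/√N is a cautious cutoff. Account for your eight tests, and see whether a different cutoff changes your conclusion. Bursts can raise the chance level, so also rescore your trains with fake periods unrelated to the stimulus or its harmonics.

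Label a responder bimodal only when PLV2 beats PLV1, as one narrow peak lifts both. Plot both scores and the bimodal fraction against frequency, remembering that PLV2 needs peaks half as wide to reach the same score.

Before trusting two peaks, go back to your raw voltage. Artifact harmonics can create them, and so can missed spikes at both current extremes. Subtract a moving cycle-averaged template, because notching the fundamental leaves harmonics, and compare spike shapes across phases. Also fit each peak's unwrapped phase in radians against frequency in hertz. The slope divided by 2π should be a believable neural delay.

The evidence comes mainly from anesthetized rat thalamus, so let your histograms tell you how common this is in mouse red nucleus. They show firing patterns and cannot prove the wiring.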